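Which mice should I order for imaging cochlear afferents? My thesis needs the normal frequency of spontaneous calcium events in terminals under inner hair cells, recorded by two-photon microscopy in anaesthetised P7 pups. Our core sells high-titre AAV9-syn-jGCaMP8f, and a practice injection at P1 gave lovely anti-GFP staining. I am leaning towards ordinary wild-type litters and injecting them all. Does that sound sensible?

Most people would inject the newest sensor, but that can leave these tiny terminals too dim to reveal their smaller events. Even at top titre, you may see around a tenth of the frequency you would get with transgenic GCaMP6. Your staining is no guarantee, because antibodies amplify amounts of protein that may be barely visible live.

Order Snap25-GCaMP6s, or cross NeuroD1-Cre to a Cre-dependent GCaMP6f line. You can then skip injections entirely.

Keep the cochlear duct sealed and record for at least five minutes, covering pillar and modiolar terminals. Count ΔF/F0 peaks taller than two trace standard deviations and longer than 200 ms at half height. Pool each hair cell's terminals, merging peaks within a second, and divide by time. One or two events per minute is typical, with wide scatter.

Poor expression is a plausible but unproven cause, and other vectors might do well, so benchmark any against the transgenic. Your virus remains useful for stark questions, such as whether a knockout abolishes activity, provided both groups are injected identically.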